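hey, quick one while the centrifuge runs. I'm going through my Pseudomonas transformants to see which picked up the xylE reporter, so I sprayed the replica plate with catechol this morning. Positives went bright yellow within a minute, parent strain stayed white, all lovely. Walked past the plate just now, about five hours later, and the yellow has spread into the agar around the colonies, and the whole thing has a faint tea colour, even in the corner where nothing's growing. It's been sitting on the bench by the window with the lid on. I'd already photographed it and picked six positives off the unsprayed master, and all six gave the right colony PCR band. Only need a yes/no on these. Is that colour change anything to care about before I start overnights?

No, go ahead and start your overnights.

Both changes are what you'd expect from a sprayed plate after five hours on the bench:

- The spreading yellow is the XylE product, 2-hydroxymuconic semialdehyde. It's small and water soluble, so it diffuses out of the positive colonies into the surrounding agar.
- The tea colour is leftover catechol oxidising in air and forming brown polymers. That needs no cells, which is why you see it in the empty corner too.

The result that counts is the one you photographed, with bright yellow positives within a minute and a white parent. Your six picks came from the unsprayed master and all gave the right PCR band, so nothing happening on the replica affects them.

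Grow them with your usual selection, keep the master in the fridge until you've made glycerol stocks tomorrow, and put the sprayed plate in the waste.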